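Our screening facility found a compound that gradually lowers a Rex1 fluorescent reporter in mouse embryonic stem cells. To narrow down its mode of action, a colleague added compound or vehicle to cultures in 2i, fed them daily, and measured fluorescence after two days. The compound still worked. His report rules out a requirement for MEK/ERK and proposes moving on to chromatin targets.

Retest the compound in serum/LIF with 1 µM PD0325901 and no CHIR99021 before ruling anything out. In 2i, CHIR restores ERK phosphorylation from roughly 8 hours after each feed, so the pathway may have been available for much of both days. PD alone keeps it suppressed between daily feeds. The difference is enough to eliminate Nanog autorepression, which carries on in 2i.

Give the cells two passages in serum/LIF with no inhibitor, each inhibitor singly, or both, and include his original medium. Pair compound with vehicle in each, and calculate 1 − (compound/vehicle) from background-subtracted medians in at least three biological replicates.

The rebound has not been seen consistently across labs, so check this line. Collect lysates at 1, 4, 8, 12, 16 and 24 hours after each feed, and probe phosphorylated and total ERK with the PD and 2i samples side by side.

If lasting suppression removes the effect, ERK is probably required, and 2 µM SU5402 without CHIR provides a cross-check. If the effect remains with ERK verifiably off throughout, his conclusion stands.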